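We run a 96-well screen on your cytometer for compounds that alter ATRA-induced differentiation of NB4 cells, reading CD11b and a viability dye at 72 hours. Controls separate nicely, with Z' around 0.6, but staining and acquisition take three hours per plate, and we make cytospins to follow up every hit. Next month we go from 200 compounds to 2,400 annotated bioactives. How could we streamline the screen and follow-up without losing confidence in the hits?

I would keep the flow readout, convert it to a no-wash stain, and reserve cytospins for confirmed hits. Add titrated CD11b antibody and a compatible dye such as DAPI or 7-AAD directly to the wells, incubate for 20 minutes, dilute, and collect about 2,000 live cells. With a plate sampler, aim for under an hour per plate, staining the next while one runs.

First compare both protocols on a plate of existing hits and inactives, looking for Z' of at least 0.5 and the same calls. If background is too high, restore one wash. If scheduling is the limit, use a fixable viability dye and fix plates in batches.

At 80 compounds and 16 controls per plate, you need 30 plates, or five batches of six. Screen once at around 1 µM, with ATRA near its EC50 if you want both enhancers and inhibitors. Include vehicle, screening-dose and maximal ATRA controls, normalize within plates, and flag low live counts.

Retest hits in triplicate, then run dose responses with and without ATRA, including unstained wells to catch fluorescent compounds. Confirm with CD11c or NBT reduction, and make cytospins for the best 10 to 20. Use the annotations to prioritize, because unrelated compounds sharing a target are stronger evidence than a lone hit.

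For CD11b-lowering hits that could affect prenylation or vesicle trafficking, add ITGAM, ITGB2 and JAML qPCR. The prenylation inhibitor L-778,123 suppresses surface markers, burst and nuclear lobulation in HL-60 cells that are still differentiating, so these readouts can agree on a false block. NB4 may differ, but if transcripts rise normally, wash out at 24 hours, restore ATRA and check that CD11b and burst recover.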